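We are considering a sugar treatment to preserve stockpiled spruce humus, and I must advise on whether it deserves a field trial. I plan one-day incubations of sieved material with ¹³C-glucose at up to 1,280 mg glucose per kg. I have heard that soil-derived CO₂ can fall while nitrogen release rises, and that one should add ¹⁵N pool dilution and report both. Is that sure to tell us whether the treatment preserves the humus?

No. It can reveal whether the fluxes diverge, and reporting both is a sensible first move, but it does not measure preservation. What you heard is right: at your top dose, this soil's native respiration drops by roughly 10–30% over a day while gross nitrogen mineralisation increases about three- to tenfold. Smaller doses generally do less.

My bet is on microbes digging nitrogen out of the humus, ahead of the alternative that they recycle their own. As for the CO₂, the sugar might be sparing humus or merely sparing microbial reserves.

Here is one workable plan.

1. Use water, your intended working dose and the top dose, in triplicate. Fill one gas set and three extraction sets with 10 g moist soil per jar, held at 20 °C.
2. Give each jar 1.0 mL of water or 6.0 atom% ¹³C-glucose, followed by 0.5 mL of 99 atom% ¹⁵NH₄Cl providing 3.2 mg N per kg. Mix well.
3. Read CO₂ and ¹³C at 0, 4 and 24 hours. On each occasion, extract one set with 50 mL of 1 M KCl per jar, shaking for an hour before filtering.
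4. Collect the ammonium on acid traps by shaking with 0.2 g MgO for about 72 hours. Measure ammonium-N per soil mass (M) and ¹⁵N atom% excess (E), and verify that the pool has not run out.
5. Obtain native CO₂ as total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control), where A is atom% ¹³C.
6. Obtain gross mineralisation over time t as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). Stop at a day, since the equation requires steady rates and no return of immobilised tracer.
7. Subtract the water control from each flux.

If the two move apart, report both, and measure microbial biomass nitrogen and protein depolymerisation before recommending a field trial.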